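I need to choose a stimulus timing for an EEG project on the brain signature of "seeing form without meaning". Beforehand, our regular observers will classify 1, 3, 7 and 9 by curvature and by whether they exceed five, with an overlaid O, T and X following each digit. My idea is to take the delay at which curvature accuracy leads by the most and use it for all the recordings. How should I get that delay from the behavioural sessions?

Picking the biggest lead could attach the label "form without meaning" to trials on which people simply missed the digit. Your mask causes more errors on 1 and 7, and curvature, which groups them, typically comes out ahead. Probably a blank impression prompts "straight", helping only that task, although curvature might also require less information.

Before booking EEG time, collect both judgements plus detection with half blanks. Use about seven onset delays across 8 to 100 ms and 100 trials per task at each.

For every observer, fit hits and false alarms with P(correct) = s + (1−s)g. The seeing probability is s = 1−exp(−(delay/α)^β), with one α per digit across tasks, another for blanks and a common β. The chance of guessing an item's answer, g, follows from one guessing rate per task. Then swap the digit α values for task values and refit.

If the digit version wins by over 10 AICc points, the lead needs no special state of awareness. If it doesn't, the lead stays unexplained. Either way, do not label a recording condition "form without meaning" on that lead alone.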